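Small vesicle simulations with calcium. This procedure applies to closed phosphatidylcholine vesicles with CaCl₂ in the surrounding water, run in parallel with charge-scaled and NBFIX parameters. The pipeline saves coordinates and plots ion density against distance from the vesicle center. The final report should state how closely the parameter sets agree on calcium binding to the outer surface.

1. Treat radial plots as background. NBFIX can greatly reduce coordination without moving ions to another radius.
2. Score an ion as bound, once per frame, if any outer-leaflet phosphate or carbonyl oxygen lies within 0.325 nm. This excludes fully hydrated neighbors.
3. Report the average per outer-leaflet lipid against calcium concentration far outside the vesicle, since stronger binding leaves less dissolved.
4. For vesicles containing phosphatidylserine, score carboxylate contacts too. Assume no ranking, because NBFIX can match or exceed charge scaling on that lipid.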